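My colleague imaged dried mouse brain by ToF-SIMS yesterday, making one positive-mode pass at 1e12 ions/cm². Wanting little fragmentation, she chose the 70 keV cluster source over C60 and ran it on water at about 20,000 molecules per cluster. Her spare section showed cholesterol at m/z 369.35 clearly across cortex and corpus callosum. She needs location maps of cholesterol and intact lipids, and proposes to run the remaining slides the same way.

Her choice is sound. Picking a beam for gentleness can cost cholesterol counts when it means using Ar/CO2, whose soft impacts come without water's boost to ionisation. That beam gives less m/z 369.35 than 40 keV C60 in this kind of imaging and can nearly lose grey matter. Her clusters are water, however, so the boost is present, and the spare section already shows the cortical signal she needs. Water also suits her intact lipids. She should image the remaining slides with the same settings.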